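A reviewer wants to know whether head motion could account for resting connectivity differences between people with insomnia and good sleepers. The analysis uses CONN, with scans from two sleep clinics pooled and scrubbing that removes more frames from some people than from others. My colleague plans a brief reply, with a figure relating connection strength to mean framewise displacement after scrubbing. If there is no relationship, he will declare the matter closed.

Scrubbed data can show no relationship with mean displacement while connectivity still depends on how many frames people lost. The mean ignores removed frames, and heavily scrubbed participants might have noisier or biased connectivity behind an unremarkable average. His figure would answer only part of the question.

He should correlate each denoised connection, across participants, with the scrubbed count and the retained proportion as well as mean displacement. Each set of correlations should be compared with a participant-permuted null, with overlap above 95% as the commonly adopted benchmark. This needs doing in each clinic and in the pooled sample, as two passing clinics can fail together on retained proportion.

He should then exclude anyone with corrupted images, failed normalisation or a retained proportion more than three interquartile ranges under the full sample's first quartile, and repeat all three checks. Those choices must be settled before he looks again at the insomnia contrast.

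I recommend holding the reply until it can include the three scores, the exclusions made during revision and the rerun group comparison.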